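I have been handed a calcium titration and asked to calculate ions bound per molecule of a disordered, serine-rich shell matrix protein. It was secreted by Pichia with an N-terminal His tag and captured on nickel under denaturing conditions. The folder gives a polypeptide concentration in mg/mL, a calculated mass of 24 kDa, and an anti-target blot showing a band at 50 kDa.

Before dividing by 24 kDa, I need to know which chain is in the tube. O-glycans could put even half of this protein at 50 kDa, which would throw my molarity off twofold. Nickel capture is no reassurance, since tagless fragments can copurify in denaturant, probably through their own clustered histidines.

I will request Edman sequencing of that band, an anti-His blot and evidence for the C-terminus. Counting from the observed start to the construct's end, at about 110 Da per residue, gives only a maximum mass. My stoichiometry stays provisional until both ends are placed.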